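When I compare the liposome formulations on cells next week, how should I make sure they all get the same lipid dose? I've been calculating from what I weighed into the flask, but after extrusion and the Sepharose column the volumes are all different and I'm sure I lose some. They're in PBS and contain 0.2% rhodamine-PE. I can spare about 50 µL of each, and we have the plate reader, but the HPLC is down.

Use the rhodamine-PE to measure the lipid in each final preparation, then dilute them all to the same concentration. The dye is lost along with the lipid, so it accounts for both losses and dilution.

Mix 10 µL of each sample with 390 µL of PBS containing 1% Triton X-100, which dissolves the vesicles and removes differences in scattering and quenching. Load three 100 µL wells in a black plate and read at about 560 nm excitation and 590 nm emission. For DSPC or cholesterol-rich formulations, warm samples and standards to about 60 °C, then cool and mix until clear before reading.

Make a twofold standard series in the same Triton buffer, with a blank, ideally from each formulation's well-mixed, pre-extrusion suspension. If none remains, dry down a known amount of the same rhodamine-PE stock and dissolve it in that buffer. At 0.2 mol%, each nanomole of dye represents 500 nmol of total lipid. Dilute any samples that read above the curve.

Match the stocks with PBS so every well of cells gets the same volume, and save 20 µL before extrusion in future. If a cargo interferes with the fluorescence, use the Stewart assay with matching lipid standards. Avoid the Bartlett phosphate assay, because PBS will swamp it.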